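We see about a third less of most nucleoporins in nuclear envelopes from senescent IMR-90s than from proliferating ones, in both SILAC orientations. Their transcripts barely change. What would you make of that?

It could be a real loss of pores, but I would first suspect that nucleoporins make up a smaller share of the senescent preparation. The label swap rules out a labeling artifact, but not a bias in fractionation or normalization. Flat transcripts fit either reading, because scaffold nucleoporins are very long lived and their abundance depends heavily on assembly and turnover.

I would consider these explanations, in order:

- The envelopes may contain more other material. Senescent cells are larger, with more membrane and cytoskeleton, so mixing by protein can dilute the pores. Check whether ER proteins, mitochondrial proteins and vimentin rise, and renormalize to several envelope proteins, such as emerin, SUN2 and lamin A/C. Avoid lamin B1 and LBR, which fall in senescence.
- Pore density may really be lower. A similar drop across subcomplexes that survives renormalization would support this, although an enlarged nucleus could still hold as many pores in total.
- Senescent envelopes may lose material during isolation because their lamina is weakened. Even if you mixed cells first, fragile envelopes could be lost preferentially, lowering all their proteins together. Blot the discarded fractions for NUP107 and NUP93, and reduce salt or detergent if they appear there.
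- Existing pores may be losing subunits. That predicts uneven ratios, so see whether your exceptions cluster in the scaffold, channel or basket.

The most useful next experiment is to stain intact cells with mAb414 and an antibody to a scaffold nucleoporin. Measure signal per unit area and per nucleus, ideally counting pores by structured illumination or STED in about 30 nuclei per condition from each of three cultures. Normal density points to the preparation, lower density with normal totals to nuclear enlargement, and lower totals to true loss.

Unequal recovery is only a possibility here, so before the next SILAC, compare the fraction of input lamin A/C recovered from each population. If it is similar, mix equal cell numbers before lysis. Otherwise, isolate separately and match on envelope markers before mixing, since renormalizing alone can make contaminants look enriched. Either way, measure an unfractionated mixture of equal cell numbers as well, which also gives you an answer per cell if imaging is inconclusive. Include quiescent cells, since pore assembly slows on leaving the cell cycle and the effect may not be specific to senescence.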